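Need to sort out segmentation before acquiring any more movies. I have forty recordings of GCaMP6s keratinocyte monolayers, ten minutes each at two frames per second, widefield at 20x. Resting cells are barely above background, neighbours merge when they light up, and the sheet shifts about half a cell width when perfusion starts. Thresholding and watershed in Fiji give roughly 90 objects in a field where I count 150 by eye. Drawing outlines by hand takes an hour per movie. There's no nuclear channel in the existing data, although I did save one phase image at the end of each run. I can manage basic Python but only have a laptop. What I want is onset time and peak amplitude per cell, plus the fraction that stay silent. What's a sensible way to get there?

I would register each movie, segment the phase image with Cellpose, and measure through those fixed outlines. Phase includes the silent cells that activity-based segmentation misses, and forty images are manageable on a laptop.

- Correct the shift with pystackreg or scikit-image phase correlation, using averaged final frames as the reference because they should match your phase image. Process one movie at a time, and use Suite2p's nonrigid registration if the sheet deforms.

- Run Cellpose's cyto3 model with your measured cell diameter. If it struggles, correct three to five images and fine-tune, or try the mean GCaMP projection. Check against two hand-outlined fields.

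- Shrink the masks by two or three pixels to reduce spillover, subtract background, and calculate ΔF/F against the prestimulus baseline. Dim baselines inflate this ratio, so keep raw ΔF too.

- Define onset as the first of three consecutive frames above baseline plus four standard deviations, and take the peak from a lightly smoothed trace. Exclude frames blurred by the shift. Count cells that never cross as silent, checking false positives on prestimulus data.

Try three movies before batching the rest. For new recordings, add a far-red nuclear stain, take phase images before and after, and finish with ionomycin, which separates silent cells from those lacking functional GCaMP.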